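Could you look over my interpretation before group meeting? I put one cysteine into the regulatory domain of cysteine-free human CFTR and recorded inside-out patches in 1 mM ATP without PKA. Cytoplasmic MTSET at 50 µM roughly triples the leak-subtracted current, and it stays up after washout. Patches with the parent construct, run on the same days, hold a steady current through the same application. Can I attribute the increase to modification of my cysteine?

Yes, attribute it to your cysteine, and report the ratio of current after washout to baseline, with its confidence interval, beside the parent's. A lasting tripling is uninformative in C832A-CFTR, which keeps other native cysteines. There, MTSET alone gives two- to threefold stimulation and 50 µM MTSES inhibits irreversibly, whereas responsive sites rise roughly ten- to twentyfold. Laboratories' results on this vary, so each background needs checking, and your unresponsive cysteine-free parent supplies that check for MTSET. Go ahead and present the increase as an effect of labeling your site.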